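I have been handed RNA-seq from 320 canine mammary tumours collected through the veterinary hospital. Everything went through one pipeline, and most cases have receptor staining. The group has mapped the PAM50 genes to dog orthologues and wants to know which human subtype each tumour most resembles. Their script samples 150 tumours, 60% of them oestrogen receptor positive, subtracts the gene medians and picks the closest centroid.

Those 150 tumours define zero for every gene, and another draw would put zero somewhere slightly different. Any tumour sitting between two centroids could then change sides. With human tumours, that affects roughly 5% of calls even when the subset is large and receptor-matched, so simply sampling more dogs is unlikely to cure it. I need a baseline that barely depends on the draw.

1. I will confirm that the matrix is uniformly normalised and on a log2 scale, and review the spread of hormone receptor and HER2 status.
2. I will run the existing script, using Spearman correlation, to give all 320 tumours a temporary class. If a major class is missing, this collection should not supply the reference.
3. Going back to the uncentred values, I will average each gene within each class, using all the dogs.
4. I will combine the K class means as reference(g) = [mean(g,1) + … + mean(g,K)] / K. Normal-like stays out if it is rare or disappears in some runs.
5. I will subtract that vector from the original log2 matrix and pick the best centroid again.
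6. I will repeat everything from ten random subsets, calculate agreement for each pair of runs, and mark tumours that switch or have a close runner-up.
7. I will save the vector for later cases quantified and normalised identically.

Steps 3 and 4 do the real work. A few borderline tumours changing class hardly move means taken over the full collection, and counting each class once keeps the commonest from setting the centre.

In human RNA-seq I would expect around 1% disagreement afterwards. I cannot assume that for dogs, so I will compare agreement before and after recentring. Even perfect agreement would not show that human categories describe canine biology.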